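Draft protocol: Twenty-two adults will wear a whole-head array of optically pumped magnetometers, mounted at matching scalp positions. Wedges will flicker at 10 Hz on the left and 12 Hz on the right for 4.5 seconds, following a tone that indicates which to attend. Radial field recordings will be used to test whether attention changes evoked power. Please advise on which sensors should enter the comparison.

Comments: Any subset is a bet on where the conditions will differ. Betting on the biggest signal is reasonable if only its size varies, but a change in its extent can put the difference elsewhere. Here, keeping the sensors best driven by each wedge could make attention seem ineffective, even if they are chosen from pooled trials.

EEG responses to lateralized flicker can peak contralaterally yet show their attention effect ipsilaterally, perhaps through broadening. Magnetic field maps differ from electrical ones, so treat this as a possibility and search both sides.

1. Discard the first 0.5 seconds, then detrend and Fourier transform the remaining four.
2. Calculate each participant's attended minus unattended evoked power at every sensor, separately for each wedge.
3. Run a cluster-based permutation test on the full array, forming clusters at p < .05 with neighbours joined across the midline. Use at least 1,000 random sign flips of whole maps, and correct for two tags.
4. Display the difference beside both condition maps. If attention only adds gain, their shapes should agree.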